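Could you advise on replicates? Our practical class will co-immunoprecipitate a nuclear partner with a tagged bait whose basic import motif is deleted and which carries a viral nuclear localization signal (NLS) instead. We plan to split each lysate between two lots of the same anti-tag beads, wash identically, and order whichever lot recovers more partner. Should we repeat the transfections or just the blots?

Repeat the transfections. I did pause over your bait, because a missing part has been replaced by a similar one. A substitute can keep an outcome going and make the original look unnecessary. An added NLS can restore association even when the native motif matters beyond import, possibly by binding in its place. Anyone asking what that motif does should instead change a residue that import tolerates, such as the third core residue if it is a classical monopartite NLS.

But that error requires a conclusion about the motif, and yours concerns beads. Both lots receive the same complexes, whatever holds them together, so keep your construct. Start with three independent transfections, run each pair of eluates on one blot, and compare partner recovery within pairs.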